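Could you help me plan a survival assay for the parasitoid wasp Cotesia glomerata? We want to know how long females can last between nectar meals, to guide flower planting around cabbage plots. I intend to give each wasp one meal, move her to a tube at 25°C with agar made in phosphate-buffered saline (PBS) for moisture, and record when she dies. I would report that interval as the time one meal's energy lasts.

Each death time will arise from what a wasp has stored, how fast she spends it and how well she tolerates her tube, including its moisture source. In one laboratory genotype of Drosophila, adult females starved at 29°C die sooner on PBS medium than on agar carrying the minerals and buffer of the defined holidic fly diet, on which they last up to roughly ten days. Whether wasps respond similarly needs testing before your number guides any planting.

1. Prepare 2% agar with the ions, trace metals and acetic acid buffer of the published holidic recipe. The buffer supplies 10 kcal per litre of finished medium. Leave out sugars, amino acids, lipids, lipid-related metabolites, nucleic acids and vitamins.

2. Make your PBS medium at 2% agar too. Since wild wasps may drink dew or rain, add a 2% water agar group. Even in flies, the mineral mixture has not been shown to outperform water agar.

3. Give females from one emergence batch the same meal. Freeze some straight afterwards as a baseline, and assign the others randomly to the media, a few dozen to each.

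4. Hold temperature, humidity and lighting constant. Replace tubes every second day and record deaths morning and evening.

5. From extra tubes on each medium, collect wasps that can no longer stand. Assay triglyceride and glycogen, along with body sugars from the meal, against the baseline. An early death could come with either full or empty stores, so timing cannot tell you whether the energy was used up.

6. Compare the survival curves. If they differ, give the growers a range and state the conditions, since the longest survival need not be the most realistic.

Run this pilot before the main experiment. Move your long assays to mineral agar if wasps live longer on it than on PBS, and otherwise retain your present tubes.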